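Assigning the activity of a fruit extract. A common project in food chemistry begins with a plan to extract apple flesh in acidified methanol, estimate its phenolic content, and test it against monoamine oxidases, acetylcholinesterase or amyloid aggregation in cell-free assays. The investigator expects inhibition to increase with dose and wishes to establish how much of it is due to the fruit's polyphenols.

It is tempting to assume that acid and methanol leave all protein in the pellet. Yet Annurca flesh extracted with 80% methanol containing 0.18 M HCl yields tens of micromolar thaumatin-like protein. The fraction containing it inhibits MAO-A at low micromolar concentrations, and the other targets more weakly. The protein is the probable inhibitor, although associated polyphenols may be responsible. Other cultivars and solvents should be checked before their extracts are called protein-free.

Begin with a Coomassie-stained, reducing 15% SDS-PAGE gel, loading extract from 20–35 mg of flesh beside a known mass of protein. An empty sample lane makes carry-over on this scale unlikely. The expected band lies near 33 kDa and can be identified by mass spectrometry. Estimate protein by Bradford, cross-checking against the band because polyphenols interfere, and determine phenolics by Folin–Ciocalteu as gallic acid equivalents (GAE).

When a band is present, apply 1 mL of extract to a 120 mL Superdex 75 column. Elute at 1 mL/min with 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl, and follow absorbance at 280 nm. Protein appears at about 0.6 column volumes, and polyphenols at about 0.9 and 1.3. Release the last pool with 1 mL of 1 M NaOH and neutralise promptly, as phenolics degrade in alkali. Establish that the polyphenol pools lack the band, and calculate GAE recovery.

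The decisive step is to assay crude extract, individual fractions and recombined polyphenol pools from one batch simultaneously, against matched buffer blanks. Separate runs confound protein removal with assay variation. After recovery is accounted for, undiminished activity shows that protein contributes little. Diminished activity requires protease treatment and phenolic analysis of the protein fraction before the protein is credited.

Report protein potency in protein units and polyphenol potency in GAE. Describe the crude result as whole-extract activity, and attribute to the polyphenol-containing fractions what remains after separation.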